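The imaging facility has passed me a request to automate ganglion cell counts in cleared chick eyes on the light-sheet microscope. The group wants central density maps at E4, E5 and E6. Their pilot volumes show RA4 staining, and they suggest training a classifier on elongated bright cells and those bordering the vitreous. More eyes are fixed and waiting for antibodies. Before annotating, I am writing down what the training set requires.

My classifier can only be as accurate as the identities I give it, and these volumes cannot supply them. RA4 and neurofilament-M are passing features of precursors across the retina's neuronal classes. Elongation and proximity to the vitreous also describe amacrine and horizontal precursors. Worse, most ganglion cell bodies are RA4-negative by E6.

I will request Islet1, Prox1 and a nuclear stain on the remaining eyes. After segmenting nuclei through the full thickness, I will accept those with Islet1 and without Prox1. The E6 eyes need a choline acetyltransferase channel as a veto, since newly differentiating cholinergic amacrine cells would otherwise be accepted, and they lie right among the cells I want.

I will group eyes by Hamburger–Hamilton stage and map a band 50–600 µm from the optic nerve head. Clearing and antibody penetration could distort detection, so I will compare with thin confocal planes from sectioned eyes, checking there that accepted cells lack AP2α. The maps will be labeled as estimates, and the pipeline restricted to E6 or younger.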